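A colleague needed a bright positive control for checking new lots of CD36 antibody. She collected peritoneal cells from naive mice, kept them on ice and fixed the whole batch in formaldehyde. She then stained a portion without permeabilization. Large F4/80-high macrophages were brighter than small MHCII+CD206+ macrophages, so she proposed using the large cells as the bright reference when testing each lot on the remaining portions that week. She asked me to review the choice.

Her choice is sound. Surface CD36 becomes a doubtful guide when a stain done on ice is used to predict fatty acid uptake by living cells at 37 °C. MHCII-high macrophages gain surface CD36 within 20 minutes of warming, possibly from an internal pool, and the dimmer MHCII+CD206+ subset takes up more fatty acid than the brighter residents.

Her entire batch is fixed, however. These cells cannot move receptor to the membrane, and the later tests measure antibody binding to the same surfaces she has already examined. The first stain therefore answers her question, and a warming comparison or metabolic panel would add nothing.

She should proceed as usual. For each lot, she should take equal cell numbers, block Fc receptors and use the same antibody concentration, staining time and cytometer settings. She should gate the F4/80-high singlets and subtract their median in a control lacking CD36 antibody from their stained median. Dividing the new lot's corrected value by that of the old lot, run alongside it, gives the comparison she needs.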